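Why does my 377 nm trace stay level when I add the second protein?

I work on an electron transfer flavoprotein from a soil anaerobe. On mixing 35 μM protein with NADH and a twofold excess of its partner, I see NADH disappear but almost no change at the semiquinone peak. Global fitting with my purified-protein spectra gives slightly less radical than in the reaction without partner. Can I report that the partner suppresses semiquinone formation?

Level traces arise when gains and losses of absorbance cancel. Semiquinone formation raises the signal, while NADH consumption and hydroquinone formation lower it. Your fit covers those terms. However, binding may also lower the semiquinone's own absorbance, so a partner that increases the yield can appear to suppress it. At a Δε of 6 mM⁻¹ cm⁻¹, an overlooked loss of 0.06 in a 1 cm cell conceals 10 μM.

To isolate that effect, titrate the flavoprotein anaerobically with dithionite to its highest 377 nm reading. Add your usual partner excess without more reductant, and compare with the separate spectra, summed and corrected for dilution. Look for a fast decrease with no partner reduction and no loss of electron paramagnetic resonance (EPR) signal.

Let EPR decide your claim. Freeze equivalent endpoints with and without partner, along with resting protein, and convert double integrals using spin standards recorded under the same nonsaturating conditions.

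This masking has been shown for one pair only, and may not explain the whole cancellation. If your spectra prove additive across the relevant redox states, your fit remains appropriate.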